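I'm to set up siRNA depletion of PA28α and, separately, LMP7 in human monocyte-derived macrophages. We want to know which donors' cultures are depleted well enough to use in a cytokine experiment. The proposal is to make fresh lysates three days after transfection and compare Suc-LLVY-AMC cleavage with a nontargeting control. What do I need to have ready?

Above all, I need antibodies against both targets. In gradient fractions from mouse macrophages, constitutive PA28 loss hardly affects cleavage. Whether that extends to human cells, fresh lysates or acute depletion is an open question. PA28α knockdown does reduce activity in human myeloma cells, though LMP7 and doubly 19S-capped particles fall too. LMP7 loss lowers the mouse gradient signal, but other labs' preparations give similar or much greater activity.

So I'll blot every culture for both proteins, then compare equal protein loads from control and confirmed depleted cells across several donors, adding knockout controls if I can get them.

Why would losing such a strong activator of purified cores ever go unnoticed? Nobody knows for certain. Perhaps 19S-capped particles supply most of the signal regardless of PA28. Alternatively, spinning and dilution might erase its stimulation in wild-type samples.

I'll select cultures by blot, and add cleavage as a preliminary screen only for a target whose depletion shifts it consistently.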